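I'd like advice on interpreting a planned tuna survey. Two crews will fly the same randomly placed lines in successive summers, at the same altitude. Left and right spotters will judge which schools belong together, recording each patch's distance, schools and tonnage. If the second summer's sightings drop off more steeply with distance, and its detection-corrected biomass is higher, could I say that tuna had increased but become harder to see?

Your comparison assumes that the thing being counted keeps its definition, although it is an assembly of smaller things. Assemblies read as individuals look both scarce and oversized. Purified gene delivery particles, for example, can stick together, probably by their surface sugars, and light scattering then reports them as much larger particles.

With tuna, the joining may take place in the spotter's mind. Schools around the track can be split between the two sides, while distant ones are gathered into one patch. If the second crew does this more, its curve will be steeper and its correction larger. You could announce an increase with no change in either fish or visibility, even using a size covariate.

So hold off fitting detection functions until you have plotted total schools and total tonnage by equal-width distance band for each summer. If the totals slope down, narrow the strip or model individual schools. Over a range where both years are flat, use a strip transect, and compare those densities only after standardising for weather and calibrating the two crews' spotters on shared flights, without which a change of crew cannot be told from a change in tuna.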